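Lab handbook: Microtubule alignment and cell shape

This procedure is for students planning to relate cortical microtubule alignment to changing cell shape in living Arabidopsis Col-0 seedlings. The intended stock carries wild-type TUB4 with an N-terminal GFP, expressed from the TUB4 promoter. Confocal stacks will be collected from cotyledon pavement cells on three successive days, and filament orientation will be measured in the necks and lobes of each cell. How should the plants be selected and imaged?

Use the stock as it is. This fusion causes trouble in roots, where it stays cytosolic and the T166A version is needed for strong labelling with GFP-TUB4. Cotyledons are shoot tissue, where the wild-type fusion does label cortical microtubules. T166A would label them more strongly, but these measurements do not call for a new line.

1. Sow the reporter and untransformed Col-0 on the same medium, and chill the plates for two days. Even germination lets you compare cells of similar age.

2. Grow both under the same light, and compare cotyledon size and cell outlines. Shape is your readout, so the reporter plants should resemble the controls.

3. Mount each seedling gently in water, with a spacer under the coverslip. Compression and wounding can rearrange the arrays you are trying to measure.

4. Select seedlings with distinct filaments in the pavement cells themselves. A reporter should always be judged in the tissue that will supply the data. Do not reject a seedling for diffuse root fluorescence, which is expected in this stock.

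5. Collect a shallow stack through the outer cell cortex at the lowest useful laser power. This limits bleaching and keeps deeper signal out of the projection. Use the same settings in every session.

6. Save an overview image and return the seedling to its plate. The map will help you find the same cells tomorrow. Image at the same hour each day so that the intervals are equal.

7. Measure orientation in neck and lobe regions, leaving out the bright cell edges, which can bias the angles. Summarise by seedling, because neighbouring cells are not independent replicates.

Sow the existing wild-type GFP-TUB4 seed and carry out the three-day series.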